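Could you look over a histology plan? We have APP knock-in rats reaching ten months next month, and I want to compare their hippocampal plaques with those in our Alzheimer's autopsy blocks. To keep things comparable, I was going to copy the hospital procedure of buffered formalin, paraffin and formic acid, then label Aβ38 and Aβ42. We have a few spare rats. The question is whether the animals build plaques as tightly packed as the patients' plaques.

Use the spare rats to compare fixatives first, because identical protocols do not guarantee equal preservation. In knock-in mice, paraformaldehyde followed by formic acid can blur plaques and smear or erase Aβ38 staining, although human plaques withstand similar handling. Buffered formalin probably does the same. That evidence is qualitative and comes from mice, so rats need their own pilot.

Perfuse with saline and immediately put one hemisphere in formalin and the other in Bouin's fluid for one day. Bouin's is saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid is explosive when dry.

Embed both halves, cut at about 6 µm, dewax and give four minutes in 98% formic acid. Add an N-terminal Aβ stain to your double label, since Aβ42 can look unaffected. Check cores with thioflavin S on adjacent sections without formic acid.

Image both halves at the same settings. If Bouin's gives firmer edges or recovers Aβ38, use it for the cohort, and do not call the formalin haze a species difference.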